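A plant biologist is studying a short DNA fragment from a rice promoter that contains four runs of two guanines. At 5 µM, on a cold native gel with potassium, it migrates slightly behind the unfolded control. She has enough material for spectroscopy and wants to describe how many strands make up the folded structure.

**Does the lag establish a dimer?** No. Loop topology alone can slow a two-tetrad monomer that much.

**What would support one strand?** She should look for several imino NMR peaks above 12.0 ppm, immediate loss of all imino signals in D2O, and matching slow heating and cooling curves near 5 µM. These criteria come from thymidine-loop models, so she should require agreement among them.

**What if concentrated NMR samples show multimers?** These may be negligible at 5 µM. She should dilute DNA and potassium tenfold, separately. Monomer peaks will gain relative intensity.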